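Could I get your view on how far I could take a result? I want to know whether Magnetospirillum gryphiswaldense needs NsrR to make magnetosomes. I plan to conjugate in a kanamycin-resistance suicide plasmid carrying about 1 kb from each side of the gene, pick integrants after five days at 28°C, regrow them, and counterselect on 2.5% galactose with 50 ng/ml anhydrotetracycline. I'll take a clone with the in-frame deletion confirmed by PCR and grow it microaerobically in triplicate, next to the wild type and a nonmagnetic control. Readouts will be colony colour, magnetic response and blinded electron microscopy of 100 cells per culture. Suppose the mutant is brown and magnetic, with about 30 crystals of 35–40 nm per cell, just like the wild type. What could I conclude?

Let's imagine our conclusion turned out wrong and work backwards. Could cloning and counterselection have introduced another mutation? This organism does spontaneously lose parts of its magnetosome island, but that gives weakly magnetic or nonmagnetic cells. It would worry us if our mutant had lost its crystals. To mislead us here, we would need a suppressor that restored both normal number and normal size, with little selection favouring it, since magnetosomes are dispensable in culture. That is very unlikely.

Could an intact nsrR still be present, in a leftover integrant or contaminating wild type? Flanking PCR showing only the deletion product argues against that, and kanamycin sensitivity plus a negative internal PCR would close the gap. A few wild-type cells also couldn't account for about 30 crystals per cell across our micrographs.

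So we can conclude that NsrR is not required for magnetosome formation under these microaerobic conditions, and that losing it has no evident effect on crystal number or size. We don't need complementation, because there is no defect to rescue. We would stop short of excluding subtle regulatory effects or a role in other media, at other oxygen levels or under nitrosative stress.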